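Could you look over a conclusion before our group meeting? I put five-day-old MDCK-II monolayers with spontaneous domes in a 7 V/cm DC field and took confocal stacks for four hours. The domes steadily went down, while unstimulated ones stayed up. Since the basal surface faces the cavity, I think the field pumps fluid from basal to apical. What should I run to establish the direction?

Stop the monolayer migrating first. The field makes it crawl, probably breaching dome rims, so domes can deflate despite inward transport. Titrate the PI3K inhibitor LY294002 to zero drift, starting near 25 µM, as higher doses can reverse migration. Remove silicone stencils, preincubate for an hour and keep perfusing the drug. Run field and sham, with and without it. Compare baseline-normalized volumes only where surrounding speed falls below a sham-derived cutoff, chosen blind to volume. Expect inflation relative to drug-treated shams. Claim direction only, because the evidence covers one cell line and one inhibitor.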